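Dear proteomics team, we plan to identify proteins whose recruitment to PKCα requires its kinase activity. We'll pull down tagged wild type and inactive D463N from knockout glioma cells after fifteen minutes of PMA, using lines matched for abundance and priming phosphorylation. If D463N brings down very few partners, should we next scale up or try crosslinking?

Poor expression would be the usual worry, but your matched lines exclude it. Our concern is that one replacement defines the whole inactive condition, when a residue can serve both chemistry and structure. In one bacterial kinase, changing tyrosine to phenylalanine to prevent phosphorylation can mimic it instead, probably by undoing a contact between subunits. If your mutant changes shape, partners needing only that shape would be listed as activity-dependent, at any scale.

Try D463H alongside it next, because losses with one primed mutant don't prove a need for catalysis. D463N binds ATP over 1,000-fold more weakly than wild type and can act differently in cells, while equally inactive D463H mirrors or exaggerates wild type. Experience elsewhere is mixed, so check ATP and ADP affinities by thermophoresis, using 50–100 nM labelled full-length protein and 10 mM MgCl₂. Then repeat the pull-downs, keeping as candidates only the partners that both mutants lose.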